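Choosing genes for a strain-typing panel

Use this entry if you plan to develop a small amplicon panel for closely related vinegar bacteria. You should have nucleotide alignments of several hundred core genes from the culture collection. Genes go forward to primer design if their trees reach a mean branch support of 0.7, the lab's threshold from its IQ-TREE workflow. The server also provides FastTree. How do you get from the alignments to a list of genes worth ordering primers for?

1. Make the gene trees in IQ-TREE with ModelFinder, `-fast` and SH-aLRT. The primer shortlist depends on this choice. In core genes of Stenotrophomonas and its relatives, FastTree can give much higher supports and pass nearly everything at an IQ-TREE threshold. The risk for our bacteria is spending money on genes that the intended screen would reject.
2. Take each tree's mean internal support, divide by 100, and accept scores of 0.7 or more. Division puts the score on the threshold's scale. The threshold itself is a working value.
3. Log the share accepted, the program and the threshold. If almost all genes qualify, qualifying says little about a candidate.
4. Before substituting FastTree for speed, score 30–50 genes in both programs. Keep 0.7 if the decisions match. If only the rankings match, try a new threshold and confirm it on other genes, as it may not hold. If rankings differ substantially, keep IQ-TREE, because no threshold will recover its shortlist.
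5. Design primers only for genes accepted by IQ-TREE or by a FastTree rule confirmed to make the same choices.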